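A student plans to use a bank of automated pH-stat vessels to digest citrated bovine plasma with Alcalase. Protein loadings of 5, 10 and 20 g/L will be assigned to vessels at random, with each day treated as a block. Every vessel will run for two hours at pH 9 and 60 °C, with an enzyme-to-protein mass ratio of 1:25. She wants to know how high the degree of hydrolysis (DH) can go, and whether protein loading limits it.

**1. The usual approach is to dilute the plasma and treat the weakest mixture as the maximum. Why does that underestimate it?**

Untreated plasma gives about a third less DH than dialysed plasma even at 5 g/L, and about half as much at 20 g/L. Randomising cannot remove a shortfall that affects every vessel.

**2. Would matching results at 5 and 10 g/L, followed by a drop at 20 g/L, show a ceiling and substrate inhibition?**

No. Untreated plasma produces that pattern, but dialysed plasma reaches nearly 20% DH at all three loadings. Dialysis might work by removing small solutes or by altering the plasma's own protease inhibitors, and this pattern cannot distinguish the two.

**3. How should she prepare the substrate?**

She should dialyse it against distilled water in a 14 kDa cellulose membrane, changing the water until conductivity is below 1 µS/cm. She should then measure protein again, calculate each dilution from that value, and give every vessel 1 g of enzyme per 25 g of protein.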